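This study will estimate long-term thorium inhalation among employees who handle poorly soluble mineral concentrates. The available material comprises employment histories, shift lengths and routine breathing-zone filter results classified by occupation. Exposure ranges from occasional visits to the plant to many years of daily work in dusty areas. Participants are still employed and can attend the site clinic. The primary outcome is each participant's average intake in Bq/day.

The customary analysis would assign each participant an occupational mean concentration and multiply by the volume breathed. That can fall severalfold short through poor capture of coarse dust, differences between colleagues and heavy exertion. We will therefore test the highest estimates against bioassay.

**Air estimates for all participants.** Samplers will be validated for the measured activity median aerodynamic diameter. Filters will be weighed and counts divided by (1 − P/100), where P = 30.3L − 4.90L² + 0.283L³ and L is loading in mg/cm². Group means will be arithmetic. A geometric standard deviation of 2.5 or more will trigger regrouping review, and highly exposed people will be sampled repeatedly. Thorium-232 intake will equal alpha concentration × hours × breathing rate ÷ 6, assuming equilibrium, with observed workload determining whether 1.2 or 1.7 m³/h applies.

**Bioassay subgroup.** Eligibility will rest on long service, suspected abnormal intake or annual dose approaching 5–6 mSv. Predicted signals must exceed both dietary background in unexposed controls and detection limits, which are 0.002–0.01 mBq/day for urine ICP-MS and roughly 10–30 Bq for lung counting or exhaled thoron. We will collect several 24-hour urines, each being uncertain by about 1.6-fold, and add lung measurements where feasible.

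**Primary comparison.** Intake will equal the net measurement divided by the current ICRP model prediction for 1 Bq/day over the participant's exposure, using Type S absorption, nose breathing and measured particle size. Air estimates will be averaged over the identical period.

**Sensitivity.** We will vary particle size and mouth breathing, which alter intake two- to threefold, and dissolution rate, which affects urine-based results far more than lung-based intake.

**Discrepancies.** Persistent differences will prompt review of sampling, grouping and respirator use, followed by individual reassessment. Uncredited respirator use cannot account for a bioassay excess. Whether corrected air sampling closes the gap is untested, so no general multiplier will be applied. Low-dose participants will retain their corrected air estimates.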